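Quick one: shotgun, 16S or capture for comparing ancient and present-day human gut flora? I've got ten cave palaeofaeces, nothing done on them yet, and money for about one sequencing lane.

Go with shotgun. Ancient DNA fragments are mostly under 100 bases, shorter than standard 16S amplicons, so 16S skews the community and favours modern contaminants. Capture only recovers what you design baits for, making it better for following up a particular organism. Shotgun gives you taxa, genes, host identity and the damage patterns needed for authentication.

1. Sample in a dedicated ancient DNA lab. Remove the surface, take about 100 to 200 mg from the interior, and keep material for radiocarbon dating and microscopy. Include extraction and library blanks, plus cave sediment if available.

2. Use a silica extraction designed for short fragments, and make libraries with unique dual indexes and no shearing. Partial UDG treatment reduces errors while retaining terminal damage. Check for inhibition by qPCR, especially if extracts are brown.

3. Screen all ten at about 2 to 5 million reads each, buying a small share of another run. Check damage, estimate gut content with SourceTracker, and identify the host with coproID, since dog faeces often pass for human. This is the step most likely to save you from wasting the lane.

4. Spend the lane on those that pass, at 2 × 75 or 2 × 100, or 2 × 150 if cheaper. Around 10 to 20 million pairs each gives useful taxonomic profiles, while genome assembly often needs 100 million or more. Lanes range from roughly 400 million to 3 billion pairs, so check which you're buying.

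5. Use free public metagenomes for the modern side, including both industrialised and non-industrialised populations, or you'll mistake lifestyle for age. Trim them to match your read lengths and process everything identically. Wibowo and colleagues' 2021 Nature paper provides a useful model and ancient comparison data.

If only two or three pass, sequence those deeply and analyse them alongside published palaeofaeces. If none retains a gut community, put the remaining money into capture of any promising organisms, or into parasite and dietary microscopy.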